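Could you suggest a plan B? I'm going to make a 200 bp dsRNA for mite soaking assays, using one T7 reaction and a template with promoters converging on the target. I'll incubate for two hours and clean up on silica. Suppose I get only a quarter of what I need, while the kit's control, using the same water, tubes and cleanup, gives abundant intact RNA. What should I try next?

RNase in the shared supplies is the usual suspect, but that intact control would argue against it.

I'd look instead at the two-way traffic on your DNA. Enzymes heading toward each other along one molecule can block each other's progress, however clean the reagents are. Your sense and antisense polymerases probably do just that, so replacing solutions would cost time and leave the yield low.

Change the template so that the promoters face outward, each into its own copy of the target. This gives about three- to sevenfold more in vitro, which could cover your shortfall. Use direct repeats, with roughly 225 bp between the promoters and three terminators after each copy. Linearize outside this cassette and start with 250 fmol per 20 µL. Before cleanup, add DNase and RNase T1 to remove the template and unpaired tails. You should then also see fewer apparent multimers than with run-off synthesis.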